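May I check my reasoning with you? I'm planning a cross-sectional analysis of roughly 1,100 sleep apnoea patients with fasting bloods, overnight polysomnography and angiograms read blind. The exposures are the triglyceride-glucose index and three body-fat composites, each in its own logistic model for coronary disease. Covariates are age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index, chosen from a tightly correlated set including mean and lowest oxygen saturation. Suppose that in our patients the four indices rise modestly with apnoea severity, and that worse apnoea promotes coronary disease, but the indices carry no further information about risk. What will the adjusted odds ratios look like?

Logistic regression estimates each index's association with disease among patients alike on the other covariates. In your scenario, the indices track disease only through apnoea severity, so holding severity fixed removes that link.

The apnoea-hypopnoea index counts events without measuring their depth, so I wonder whether hypoxia could leak through. For that to matter, the part of hypoxia that event frequency misses would have to relate strongly to both the indices and disease. Your sleep measures are tightly correlated, though, and the indices rise only modestly with severity. As a rough illustration, take a correlation of 0.8 between sleep measures, 0.2 between index and hypoxia, and a disease odds ratio of 1.5 per standard deviation of hypoxia. The leftover odds ratio is about 1.03, well within sampling error for 1,100 patients.

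So expect all four adjusted odds ratios to sit near 1, with intervals of roughly 0.87 to 1.15 per standard deviation if disease is common. Any small crude elevation should shrink, and adjusting for saturation instead would give essentially the same answer.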